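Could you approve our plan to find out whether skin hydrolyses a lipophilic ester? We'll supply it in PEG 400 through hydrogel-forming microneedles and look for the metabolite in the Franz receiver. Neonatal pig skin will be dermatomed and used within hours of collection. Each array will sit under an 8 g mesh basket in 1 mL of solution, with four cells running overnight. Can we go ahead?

The usual concern would be enzyme loss in storage, but your skin is fresh.

I'm more concerned that your answer depends on an unfastened contact lasting all night under liquid. When such a contact breaks, the process it feeds stops, and the silence is easily mistaken for biology. Membrane bulges on antibiotic-treated bacteria can detach in flowing medium and cease growing, which probably contributes to their apparent durability.

Your vulnerable contact is between needles and skin. Baskets can let arrays out before tissue water swells them, and PEG 400 won't do the swelling instead. With no ester delivered, you'd see no metabolite and might decide that the skin can't make it.

Please replace the baskets first. Place a 0.5 mm spacer around each array to leave expansion room, press for 30 seconds, and cover it with a rigid open grid. Clamp the grid beneath the donor chamber, then add your solution. Before believing any negative result, verify that the needles ended the run swollen and embedded.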